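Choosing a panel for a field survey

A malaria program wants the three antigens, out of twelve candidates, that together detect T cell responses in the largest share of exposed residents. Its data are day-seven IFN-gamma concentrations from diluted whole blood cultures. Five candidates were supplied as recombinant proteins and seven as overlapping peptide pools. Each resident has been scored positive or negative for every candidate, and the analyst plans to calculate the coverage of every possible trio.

A coverage calculation assumes that each candidate had an equal chance to produce a response. That assumption is doubtful here. Peptide pools that stimulate well overnight, or in isolated mononuclear cells, may yield little IFN-gamma after a week in whole blood. The likely reason is that proteases remove them while proliferating cells still need antigen. The winning trio might simply consist of whichever candidates were bought as proteins. Treat the seven pools' negative scores as unresolved, and rebuild the table as follows.

First, verify the effect locally, because the evidence is preliminary, the mechanism is unconfirmed, and results differ among laboratories. Take an established antigen in both formats and test sensitized and unexposed donors overnight and at seven days. Suspect an artifact if the peptides succeed only in the short assay.

Second, obtain all twelve candidates as recombinant proteins. This is the essential change. Where that is impossible, compare all twelve as peptides in ELISpot or overnight blood, which emphasize circulating effector cells. Larger or repeated peptide doses have not been validated.

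Third, calculate endotoxin exposure as EU/mL = EU/mg × µg/mL ÷ 1,000, and aim below roughly 0.1 EU/mL. A preparation containing 10 EU/mg contributes 0.05 EU/mL when used at 5 µg/mL.

Fourth, mix 100 µL of 10 µg/mL protein with 100 µL of blood diluted 1:5 in RPMI with glutamine. Pilot this volume, which is scaled down from 1 mL cultures. Include medium, mitogen, an established protein antigen, and an irrelevant protein from the same production process. Mitogen alone says nothing about antigen survival.

Fifth, harvest after seven days at 37°C in 5% CO₂ and subtract individual backgrounds. Derive cutoffs from unexposed donors, since contamination or cross-reactivity can exaggerate protein responses.

Finally, count the residents positive for at least one member of each trio, and select the trio with the greatest coverage.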